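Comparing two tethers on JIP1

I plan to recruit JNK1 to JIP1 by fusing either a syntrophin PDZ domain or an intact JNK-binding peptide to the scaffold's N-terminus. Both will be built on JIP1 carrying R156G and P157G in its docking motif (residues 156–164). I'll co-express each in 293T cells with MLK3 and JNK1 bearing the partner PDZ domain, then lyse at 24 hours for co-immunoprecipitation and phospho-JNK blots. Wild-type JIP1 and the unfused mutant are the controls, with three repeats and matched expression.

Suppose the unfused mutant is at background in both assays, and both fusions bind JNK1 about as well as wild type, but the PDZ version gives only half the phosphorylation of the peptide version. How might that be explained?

The two tethers hold JNK1 in different places. The peptide binds the docking groove on the kinase itself, as native JIP1 does, whereas syntrophin binds an appended PDZ domain and leaves that groove free. Equal co-immunoprecipitation therefore means that similar amounts of JNK1 are recovered, but the kinase need not be presented in the same way.

The groove is also used by the upstream kinases MKK4 and MKK7, so competition for it is worth considering. On its own, however, that would disadvantage the peptide version, which is the opposite of your result. Residual binding through the mutated motif is not a useful explanation either, since both fusions share it and the unfused mutant is at background. Expression is matched and the JNK1 construct is the same throughout, so the twofold difference can reasonably be assigned to the tether.

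The most likely explanation is geometry. JIP1 brings JNK1 together with MLK3 and MKK7, and phosphorylation depends on how often the activation loop reaches MKK7's active site. A pair of folded PDZ domains adds a few nanometres of bulk and changes JNK1's orientation and freedom of movement, which could readily halve productive encounters.

Two other mechanisms could contribute. Occupying the docking groove can alter JNK1's conformation or hinder phosphatases that dock there, either of which could raise steady-state phosphorylation with the peptide. The tethers may also exchange JNK1 at different rates, so that one scaffold processes more molecules despite similar recovery in a pull-down.

Your data would not separate these mechanisms. Varying the PDZ linker length or attachment site would test geometry, and following phospho-JNK decay after blocking upstream activity would test phosphatase protection. The result would show that artificial recruitment is enough to restore JNK1 phosphorylation, while the manner of attachment sets its efficiency.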